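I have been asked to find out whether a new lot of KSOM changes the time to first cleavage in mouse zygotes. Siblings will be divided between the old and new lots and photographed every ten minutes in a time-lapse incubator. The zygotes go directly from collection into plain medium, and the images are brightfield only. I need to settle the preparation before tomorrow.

Brightfield contrast comes from the embryo itself, and cleavage is easy to see through the zona pellucida. I would consider removing the zona with acid Tyrode's if I needed strong SPY555-DNA and SPY620-Actin labeling, since stripped mouse zygotes reportedly stain much more brightly with that mix. These embryos receive no dye, so there is no signal to gain, and stripping would only add handling and acid exposure. I will leave them intact, culture both groups side by side, and record the first frame in which each shows two separate cells.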